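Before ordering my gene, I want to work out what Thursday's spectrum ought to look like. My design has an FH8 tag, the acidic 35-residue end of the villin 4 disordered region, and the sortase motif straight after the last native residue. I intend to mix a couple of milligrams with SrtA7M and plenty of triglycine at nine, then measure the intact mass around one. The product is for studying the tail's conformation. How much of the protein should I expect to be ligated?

I should expect a mixture of product and unreacted fusion. My instinct is that a floppy tail presents the motif well, but this particular junction is slow and will be unfinished at four hours. The five residues before the motif are all acidic, which is probably what slows it, although a spacer might help just by providing room and a small, flexible neighbor.

Since I haven't ordered anything, the most useful change is to the gene. One glycine ahead of the motif gives over 90% conversion within four hours. Two copies of a unit of four glycines and a serine give complete conversion within 30 minutes. I care about the tail's conformation, so one added residue suits me better than ten.

Next I need to pin down the mixture, because "plenty of triglycine" is too vague for me to rely on those times. I'll use 10 mM triglycine with 50 µM fusion, which is a 200-fold excess, and 10 µM SrtA7M. The buffer will be 20 mM PIPES at pH 6.8 with 50 mM NaCl, and the tube will stay at room temperature.

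I'll take samples at half past nine and at one, and measure each promptly. For an estimate of conversion, I'll divide the intact product signal by the combined product and substrate signals.

If the yield disappoints, I'll run the long-spacer version alongside the direct fusion. An increase in speed would implicate the junction, while no improvement would send me to the enzyme, triglycine and reaction conditions. If I later switch to a costly probe at a lower excess, I'll repeat both time points with that probe at its real concentration.

I could live with the original design if partial conversion gave me enough and I could remove the leftover substrate. But I want most of this protein as product, so I'm ordering the gene with the extra glycine.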